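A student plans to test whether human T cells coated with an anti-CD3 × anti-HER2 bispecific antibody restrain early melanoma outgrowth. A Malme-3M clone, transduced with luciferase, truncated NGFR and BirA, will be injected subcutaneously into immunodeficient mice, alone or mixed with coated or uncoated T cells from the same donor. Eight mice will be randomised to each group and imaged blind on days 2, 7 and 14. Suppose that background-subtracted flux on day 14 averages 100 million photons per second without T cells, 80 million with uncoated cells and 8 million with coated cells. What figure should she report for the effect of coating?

The T cells and the melanoma come from different people, so some T cells could attack the tumour through alloreactivity, with no help from the antibody. This may contribute to the fall from 100 million to 80 million photons per second with uncoated cells, although a difference that small could also be variation between mice. It would inflate the apparent benefit if she compared coated cells only with tumour alone. However, both T-cell groups use the same donor and the same tumour clone, so the uncoated group already accounts for this background, along with any response to the transgenes. The background is also small beside the effect of coating.

She should therefore divide 8 million by 80 million, giving 0.10, and report that coating reduced day-14 tumour bioluminescence by 90%, or tenfold, relative to uncoated T cells. A confidence interval can be calculated from the individual mice's log-transformed fluxes. The 92% reduction relative to tumour alone describes T cells and coating together. The result supports restraint of early outgrowth in this co-injection model.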